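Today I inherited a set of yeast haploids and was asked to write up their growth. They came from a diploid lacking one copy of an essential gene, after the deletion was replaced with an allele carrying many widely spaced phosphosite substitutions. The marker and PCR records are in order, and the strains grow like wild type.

I cannot interpret that growth yet. The diploid's remaining wild-type copy could have erased some substitutions during integration, and neither markers nor junction PCR would reveal it. I will sequence the complete gene from the haploids themselves, covering several independent transformants, and draw conclusions only about changes that are present. If sites revert repeatedly, I will put the full allele and its native promoter on a centromeric plasmid, recover deletion haploids carrying it, sequence again, and compare them with a wild-type control on the same vector.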